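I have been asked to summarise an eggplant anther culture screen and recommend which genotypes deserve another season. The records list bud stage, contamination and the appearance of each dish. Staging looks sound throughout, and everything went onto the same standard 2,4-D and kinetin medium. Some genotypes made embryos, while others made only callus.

A quick ranking would label the callusing genotypes incapable, when I only know how they behave on one medium. They might give direct embryos within a month on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside, without auxin. Repeating the old conditions on a larger scale would probably just multiply callus. I will request three replicates of 15 staged anthers per genotype on both recipes, with embryos tallied apart from callus. The alternative has a narrow evidence base, so those counts will decide. Good responders can stay on their present medium.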